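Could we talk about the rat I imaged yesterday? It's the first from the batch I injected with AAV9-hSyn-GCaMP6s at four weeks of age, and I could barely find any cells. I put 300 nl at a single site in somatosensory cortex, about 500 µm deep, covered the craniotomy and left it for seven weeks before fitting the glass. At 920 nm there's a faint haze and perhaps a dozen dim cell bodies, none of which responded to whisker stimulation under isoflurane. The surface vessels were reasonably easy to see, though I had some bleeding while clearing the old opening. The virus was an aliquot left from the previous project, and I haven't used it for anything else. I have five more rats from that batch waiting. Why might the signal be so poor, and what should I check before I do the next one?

I'd first suspect that you were imaging through thickened dura or scar, possibly at the edge of the labeled patch. The aliquot is also untested, but one rat can't condemn it.

1. Rat dura scatters strongly, especially after reopening and bleeding, even when surface vessels look clear. Inject intravenous fluorescent dextran. If capillaries blur within 100 to 200 µm, the optics are limiting, and the next rat needs a careful durotomy.
2. The skull grows substantially after four weeks, so the old opening may no longer be centered on your injection. Survey it with widefield fluorescence and compare any surgical photos. If brightness rises toward an edge, extend that way.
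3. Expression may be weak because of degraded virus, reflux or deep delivery. Check the titer, dilution and freeze-thaw history.

The absent responses tell you little, since isoflurane suppresses them and you may have been outside the matching barrel. Try about 1% with adequate anesthesia, and map the barrel first.

Before opening another, I'd section yesterday's rat if you can spare it. A bright patch points to optics or position, while a faint one points to virus or delivery. In that case, test a fresh aliquot and consider reinjecting the others at three or four sites, 300 µm deep. For each remaining rat, find the fluorescence before cementing the glass.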